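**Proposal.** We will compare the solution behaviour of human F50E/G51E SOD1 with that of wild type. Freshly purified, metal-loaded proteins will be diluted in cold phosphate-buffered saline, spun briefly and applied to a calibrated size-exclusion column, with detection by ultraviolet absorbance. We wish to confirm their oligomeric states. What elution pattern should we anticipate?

**Review.** Metal-free SOD1 would raise concerns about stability, but both samples will be metal-loaded. I also considered whether a subunit denied its partner might drop out of solution before being measured. For reasons still uncertain, untagged F50E/G51E pellets much like the ALS mutant A4V after 48 hours in HEK293FT cells, mimicking recruitment even though its fluorescent fusions appear soluble.

That behaviour involves cellular overexpression followed by detergent extraction, and this measurement involves neither. The purified protein folds almost normally.

Expect wild type to elute as a dimer of about 32 kDa, and the variant to emerge later, consistent with a monomer of about 16 kDa. Run the column as proposed.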